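Why would an enzyme cut DNA in a thin slice of fixed tissue, yet struggle in a thick one? MboI, used to map chromosome contacts, does just that, possibly because it moves poorly through crosslinked material. A target can be plentiful and still give little response if the route to it is obstructed.

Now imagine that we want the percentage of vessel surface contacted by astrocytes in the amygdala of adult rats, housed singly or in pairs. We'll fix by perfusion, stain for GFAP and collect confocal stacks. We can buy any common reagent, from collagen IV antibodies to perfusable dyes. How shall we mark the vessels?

Notice that the thing we must find sits inside the thing we want to measure. Whenever a wrapper hinders detection, the best-wrapped objects are the first to vanish. Put a collagen antibody in the enzyme's place, and astrocyte processes in place of the thick slice, and you would predict too little coverage.

That mechanism remains a guess, but the pattern is real. In rat brain, strongly GFAP-positive segments often show weak or absent collagen IV, even in healthy animals and after pepsin. Thinner slices help the enzyme, but aren't an established remedy here.

So we mark vessels independently. Limited mouse evidence favours a cold-perfused fluorescent dextran–acrylamide cast, since tomato lectin can label incompletely and fluorescent gelatin can reduce GFAP-positive area. We confirm in our rats that the cast is continuous and spares GFAP staining, and only then use it to define total vessel surface.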